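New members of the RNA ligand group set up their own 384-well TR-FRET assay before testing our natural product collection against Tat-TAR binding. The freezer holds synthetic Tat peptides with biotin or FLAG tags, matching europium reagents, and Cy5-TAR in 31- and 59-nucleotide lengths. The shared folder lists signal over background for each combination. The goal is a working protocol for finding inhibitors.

1. Begin with FLAG peptide, europium anti-FLAG and the 31-nucleotide RNA, whatever the folder's ranking. Streptavidin and longer TAR can both add brightness unrelated to bulge binding, which masks inhibition.
2. Mix the partners at 50 nM each, wait 30 minutes, add 2.5 nM antibody and wait 30 more. Divide 665 nm emission by 615 nm emission to normalize for donor.
3. Replace each partner in turn with its labeled mutant, using bulgeless TAR or arginine-substituted Tat. Require a drop toward the no-peptide value, because useful signal depends on those sites.
4. Challenge with unlabeled partners. Wild types must compete and mutants must not, since compounds need a specifically displaceable signal. If this or step 3 fails, change the tag or RNA length. These tests overrule step 1, which rests on evidence from one buffer.
5. Only then cross-titrate the partners. Titrate antibody separately, as too much lowers the signal.
6. Require Z′ above 0.5 between uninhibited and competitor wells, because blanks say nothing about displacement.
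7. Confirm hits by gel shift, which does not depend on energy transfer.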